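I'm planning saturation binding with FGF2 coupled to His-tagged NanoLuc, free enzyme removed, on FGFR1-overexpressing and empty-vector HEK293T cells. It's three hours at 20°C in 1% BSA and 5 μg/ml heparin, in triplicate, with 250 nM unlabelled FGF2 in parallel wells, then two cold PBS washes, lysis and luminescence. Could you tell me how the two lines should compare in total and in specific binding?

The FGFR1 cells should show much higher total binding and a large, saturable specific component. The empty-vector cells should show low total binding, close to the nonspecific background, with little specific binding.

Specific binding is the total minus the signal with 250 nM unlabelled FGF2. That remaining signal should rise roughly linearly with tracer concentration and be similar in both lines at equal cell numbers. HEK293T cells have some endogenous FGF receptors, so a small displaceable component in the control line is normal. Soluble heparin suppresses binding to cell-surface heparan sulfate, while BSA and washing reduce general sticking.

Could NanoLuc or its His tag bind the cells and pass for receptor binding? Unlabelled FGF2 would not displace tracer held that way, so the signal would appear in both sets of wells and subtract out. It would also be shared by both lines, so it could not explain an FGFR1-dependent increase.

Fit the specific binding on the FGFR1 cells to a one-site curve to obtain the apparent Kd and maximal binding.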